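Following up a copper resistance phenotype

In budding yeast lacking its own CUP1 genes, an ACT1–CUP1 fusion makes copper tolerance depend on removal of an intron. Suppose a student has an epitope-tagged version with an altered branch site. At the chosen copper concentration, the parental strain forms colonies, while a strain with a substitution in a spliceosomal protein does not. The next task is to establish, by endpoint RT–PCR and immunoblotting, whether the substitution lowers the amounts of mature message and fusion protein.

Growth and band intensity respond to different ranges of splicing efficiency. A small amount of product can support a colony while remaining too scarce to see in an extract. The reporter with the sharpest plate phenotype may therefore give nearly empty product lanes for both strains. Reporter strength should be chosen separately for each assay.

1. Assemble a graded set containing the normal intron, the original variant and several milder variants. Keep the promoter, vector and tag constant, and check that the changes create no competing splice sites.
2. Put every construct into both strains. Measure growth across copper concentrations, and examine each combination by RT–PCR and immunoblot. The strength of a variant must be measured in this system.
3. For the growth comparison, select a weak reporter that lets only the parent survive at the chosen copper concentration.
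4. For the molecular comparison, select an intermediate reporter whose product is well above background in the parent and clearly lower in the mutant. This is the most important choice, and it remains valid if both strains grow. The most efficient intron may conceal the defect because both strains splice it well.
5. Include that efficient intron on each gel and blot to confirm detection. Unspliced RNA, absent from a control without reverse transcriptase, shows that a weak reporter is transcribed.
6. Measure mature message by quantitative RT–PCR with an exon-junction primer, checking specificity on plasmids with and without the intron. Use another transcript from the reporter plasmid as the reference. With amplification close to doubling each cycle, relative abundance is 2^(Ct of reference − Ct of spliced product).
7. Display the whole set, aligning growth with RNA and protein.

When controls work and both strains lack product, the comparison is below the detection limit and calls for a stronger reporter. When the original variant already gives clear parental bands, one construct is sufficient.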